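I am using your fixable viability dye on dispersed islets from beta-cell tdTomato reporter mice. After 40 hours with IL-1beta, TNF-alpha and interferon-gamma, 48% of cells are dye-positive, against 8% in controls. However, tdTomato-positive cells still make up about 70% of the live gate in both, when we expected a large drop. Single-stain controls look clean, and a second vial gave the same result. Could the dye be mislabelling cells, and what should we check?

Mislabelling is unlikely, given your clean controls and matching second vial. Most likely the cytokines are killing both populations. This mix is not reliably beta-cell selective in mouse islets, and when both types die at similar rates, the live gate keeps its proportions.

Express each live population as a share of all cells, including dead ones, then divide treated by control. Per 100 cells, live tdTomato-positive cells fall from about 64 to 36, and negative cells from 28 to 16, so each has roughly 57% relative survival. This assumes similar recovery, so next time include shed cells from the medium and add counting beads to report live cells per starting islet.

If you need selective injury, try 16, 24 and 40 hours with a dose titration, looking for non-beta survival near control, though there may be no such window. Since beta cells are the majority, their share also moves slowly: killing half of them and nothing else only lowers 70% to 54%.

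To confirm the result, check dispersal, because cytokine-stressed islets are fragile and digestion can damage all cell types. Stain intact islets with Hoechst and propidium iodide, then compare with an aliquot just after dispersal. If death jumps, use Accutase or TrypLE for about 5 to 10 minutes with minimal pipetting. If dispersal remains damaging, use TUNEL with hormone staining on sections. Agreement between propidium iodide and our dye after dispersal would also confirm the labelling, but use reporter-negative islets because propidium iodide overlaps with tdTomato.

Finally, check the tdTomato gate against cytokine-treated reporter-negative islets, as stress can raise autofluorescence. Dead cells can leak tdTomato, so avoid using it to identify them.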